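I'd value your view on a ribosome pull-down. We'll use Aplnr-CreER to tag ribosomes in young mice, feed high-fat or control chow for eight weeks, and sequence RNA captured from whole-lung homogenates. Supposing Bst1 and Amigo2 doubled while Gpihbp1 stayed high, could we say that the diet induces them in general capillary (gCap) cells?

Your method merges material from every cell where the driver has acted. Once sources are merged, a shift in their proportions looks just like regulation, especially for genes concentrated in a small subgroup.

Bst1 and Amigo2 are venous transcripts, so extra tagged venous cells could raise both with no response in capillaries. Steady Gpihbp1 wouldn't warn you, as labelled venules also express it.

Aplnr-CreER labels mainly gCap cells, but veins and arteries hold some 4% of labelled cells in sections. Even a CD31⁺ GFP⁺ reporter sort counts only as gCap-enriched, and I suspect the same of your pull-down. For now, claim a change in Aplnr-lineage endothelium. To go further, locate both transcripts in sections from each diet. Alternatively, see whether the Amigo2 rise survives in reporter lungs sorted with a candidate CD157⁻ Kit-high gate, but validate that gate by single-cell profiling on each diet, since CD157 is the product of Bst1 and excluding it could discard responding gCap cells along with venous ones.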